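Read hastily, the TKS5 double mutant says that this protein needs lipids to reach endosomes, since its lipid-binding domain is altered and it never arrives. But the substitution that removes lipid binding matters little. The other one, which detaches a protein partner, does the damage.

Likewise, a mutation intended to separate pairs of BRAF kinase molecules also loosens their hold on certain inhibitors. A vanished drug response may then partly reflect less bound drug. In both cases, a second loss is added to the account of the first.

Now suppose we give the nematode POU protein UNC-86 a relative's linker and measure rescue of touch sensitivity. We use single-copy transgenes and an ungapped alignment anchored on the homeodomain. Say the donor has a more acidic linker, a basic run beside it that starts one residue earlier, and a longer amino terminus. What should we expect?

Once again the alteration spills into a second element, so two effects may be read as one. The linker is our target, as lipid binding and pairing were. The basic run is the unintended casualty, lengthened by a donor residue. Rescue may therefore be worse than the linker alone warrants. I can't promise that in worms, but in Oct4 one stray arginine apparently silences an otherwise partly active chimera.

To find out, align both ends of the basic runs, allowing a gap within the shorter. Cut before the donor's run and keep all of the recipient's, even at the cost of a length change. Compare both designs with wild type at similar expression. If the extra residue is harmful, the recut version should rescue better.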